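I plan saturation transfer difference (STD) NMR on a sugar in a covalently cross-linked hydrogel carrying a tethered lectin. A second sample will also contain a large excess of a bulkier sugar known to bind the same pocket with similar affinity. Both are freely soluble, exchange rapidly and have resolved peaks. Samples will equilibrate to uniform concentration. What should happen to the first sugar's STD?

Best answer: Slow penetration by the larger sugar won't matter, since you are waiting for uniform concentration.

Competition inside a gel can be tricky when the network assembles from small molecules. An additive may then become part of the fibres, changing the amount of solid and probably the exchange rate, so STD falls without displacement. That requires a host that dissolved molecules can build onto. Yours is covalent, and its number of pockets was set when the lectin was attached.

Expect the first sugar's STD to fall substantially as the second takes over those pockets. Keep the first sugar's concentration and the acquisition settings the same, subtract the usual lectin-free background, and read the decrease as competition.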